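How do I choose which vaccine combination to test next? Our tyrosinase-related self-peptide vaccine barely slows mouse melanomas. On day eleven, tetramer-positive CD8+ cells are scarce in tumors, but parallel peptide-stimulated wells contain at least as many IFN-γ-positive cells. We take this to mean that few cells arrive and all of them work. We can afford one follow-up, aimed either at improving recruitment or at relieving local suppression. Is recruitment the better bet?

Those data cannot decide it, because both halves of your interpretation depend on tetramer finding all the cells. Soon after priming against self, tumor cells with sparse or weakly binding receptors may go unstained, although a large peptide dose still elicits some IFN-γ. A sizeable, impaired infiltrate can thus look small and fully competent.

Before committing, do the following.

1. Run both assays on perfused tumors and paired blood, keeping CD3-dim and CD8-dim cells. Compute net tetramer percentage over net IFN-γ percentage. Agreement in blood with a tumor ratio under one suggests you have underestimated arrival.
2. Stimulate tumor and spleen cells across tenfold peptide dilutions. Verify saturation and express responses relative to each sample's top dose.
3. Compare IFN-γ per cell, TNF-α and CD107a among the responders.

If tumor cells need more peptide, make less cytokine and degranulate poorly, restoring function deserves priority. If they resemble splenic cells and are rare by both assays, recruitment becomes more plausible. Avoid applying a borrowed multiplier to your counts, since the effect is sparsely documented and neither assay gives the true total.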